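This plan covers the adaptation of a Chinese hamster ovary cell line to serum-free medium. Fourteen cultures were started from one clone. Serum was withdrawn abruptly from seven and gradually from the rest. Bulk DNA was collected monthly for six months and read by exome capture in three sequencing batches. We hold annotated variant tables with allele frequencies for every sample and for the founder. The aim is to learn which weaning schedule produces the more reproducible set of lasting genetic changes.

Reproducibility will be scored with the Jaccard index, the number of mutated genes two cultures share divided by the number mutated in either. The key decision is which mutations to count. Pooling all six months admits variants seen only once, whether short-lived subclones or calling errors. When private to a culture, these enlarge only the denominator. Purely as arithmetic, six shared genes out of twenty give 0.30, and twenty additional private genes halve that score. A schedule that generates more transients can therefore appear less reproducible even when its lasting changes are equally alike.

1. We will remove founder, synonymous and low-frequency variants. This is insufficient alone, since a transient can briefly exceed the cutoff. Subtracting chance overlap, which is tiny for short lists drawn from an exome, will not undo the dilution either.
2. We will count the months in which each mutation appears in each culture before grouping by gene, so that separate transients in one gene cannot pass as persistent.
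3. Each culture will receive two gene sets, one from all mutations and one from those detected at least twice. Fixation is not required.
4. We will tally transient-only genes per culture and compare the tallies with schedule, depth and batch.
5. For both versions, we will calculate the difference between schedules in mean within-schedule similarity. We will test it by permuting culture labels, because pairs sharing a culture are dependent.
6. We will repeat the filtered analysis after restoring high-frequency mutations first seen in month six, which had no opportunity to recur.
7. We will report both effect sizes and P values, resting claims about lasting change on the persistent sets.

If the gap shrinks towards zero and the less similar group has more transient-only genes, transients probably explain it. If it remains, they are not the whole cause. A nonsignificant gap will not establish equality. Monthly sampling may miss real adaptation, and persistence does not prove selection, because hitchhikers and mapping errors can recur.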